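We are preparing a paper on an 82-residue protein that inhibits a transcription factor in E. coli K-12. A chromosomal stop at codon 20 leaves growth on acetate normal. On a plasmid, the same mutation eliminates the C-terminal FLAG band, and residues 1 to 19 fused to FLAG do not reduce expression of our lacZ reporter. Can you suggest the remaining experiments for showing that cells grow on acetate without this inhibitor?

A peptide of about twenty residues can apparently do the whole job of its parent protein and still be inactivated by a small tag. FLAG lengthens your fragment by roughly two fifths, so the fusion's failure cannot establish that your mutant lacks activity. Nor can the missing band, because ribosomes stop before they reach the epitope. The precedent is just one protein expressed from plasmids, whose untagged peptide was never directly detected, so treat this as a possibility to test.

Begin by writing down everything your allele could produce. Include the 19-residue peptide and products of downstream in-frame starts, remembering that E. coli also uses alternative start codons.

Next, make a null that produces none of these. A stop at codon 2 will serve if there are no internal starts. Otherwise, remove every in-frame start or delete the gene without disturbing any that overlap it. Changing only the first start could leave a shorter protein.

Then run the experiment that matters most. Measure beta-galactosidase side by side for wild type, your exact codon 20 allele with no fusion to its peptide, the null and empty vector, in a host lacking the chromosomal gene. Favor point changes so that the transcripts stay nearly identical.

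Normalize the activities and compute (null − mutant)/(null − wild type). A result around zero supports loss of inhibition. A result around one or higher means your mutant still inhibits. Keep the FLAG fragment as evidence only if it behaves like the same construct without FLAG. Trying another tag, or the other end, is no substitute.

Finally, grow a chromosomal null on acetate. Normal growth would make the protein dispensable in that medium. If only the null struggles, check that the untagged fragment restores growth.

Meanwhile, report that truncation at codon 20 caused no detectable defect on acetate, but that the peptide may be active and the protein's necessity remains open.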